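A delivery vehicle can cause the change attributed to its cargo. In fly larvae, the Gal4 system that turns on a chosen gene in muscle can weaken responses to single transmitter packets by itself, through an unknown mechanism. Only larvae carrying the driver alone provide a fair baseline for the gene.

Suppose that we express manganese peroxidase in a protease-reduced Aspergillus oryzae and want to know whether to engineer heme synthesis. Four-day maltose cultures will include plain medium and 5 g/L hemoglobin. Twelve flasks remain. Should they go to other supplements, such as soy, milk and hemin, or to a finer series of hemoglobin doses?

Choose between them by asking whether vehicle and cargo ever come apart. When they rise together, even a smooth dose response cannot say which acts. Globin is the driver here and heme the gene, so the dose series could launch needless engineering.

In Aspergillus niger, even without the protease regulator prtT, heme-free soy or milk can duplicate hemoglobin's boost while hemin does nothing. Reports are mixed, and for A. oryzae this is only a suspicion.

Spend the flasks on triplicates of 5 g/L soy, 7.5 g/L skim milk, fresh hemin and soy plus hemin. Do not substitute albumin, whose weak effect in A. niger can mimic a need for heme. Give engineering priority only if hemin helps.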